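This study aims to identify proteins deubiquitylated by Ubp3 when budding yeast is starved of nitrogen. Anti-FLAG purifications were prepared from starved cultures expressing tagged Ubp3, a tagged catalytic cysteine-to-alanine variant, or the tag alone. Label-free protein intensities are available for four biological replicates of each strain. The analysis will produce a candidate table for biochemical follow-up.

Each bait will be tested separately against the tag control, and proteins passing either test (twofold enrichment, 5% false discovery rate) will be retained, including those recovered only by wild type. Bait-normalised log2(mutant/wild type) will annotate candidates but never exclude them. Requiring enrichment in the variant could discard substrates, because such mutants can lose substrate binding, probably when free ubiquitin occupies the active site. Evidence for this is limited, so eluates will be blotted for ubiquitin. Strong variant-specific bands at 8–17 kDa will give wild-type-only binders priority.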